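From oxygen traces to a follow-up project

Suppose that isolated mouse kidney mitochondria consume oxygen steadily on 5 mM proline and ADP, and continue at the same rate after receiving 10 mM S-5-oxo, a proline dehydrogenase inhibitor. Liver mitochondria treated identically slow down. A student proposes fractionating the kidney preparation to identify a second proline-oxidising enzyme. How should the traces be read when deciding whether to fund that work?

The proposal rests on S-5-oxo resistance in mouse kidney, which is the expected result at these concentrations. Kidney respiration runs through proline dehydrogenase just as liver respiration does, so the traces provide no evidence of a second enzyme.

Repeat the measurement with tetrahydro-2-furoic acid, which inhibits in both tissues. Increase it to 10 mM alongside vehicle, and check specificity on succinate alone. Persistent respiration suggests another route only if a direct assay shows the known enzyme almost entirely blocked under the same conditions. Without that evidence, do not fund the fractionation.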